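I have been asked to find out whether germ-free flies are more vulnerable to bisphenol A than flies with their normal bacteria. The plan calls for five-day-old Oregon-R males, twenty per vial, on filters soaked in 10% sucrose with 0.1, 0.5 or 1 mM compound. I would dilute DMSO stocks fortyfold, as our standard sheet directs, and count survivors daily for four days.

A fortyfold dilution leaves 2.5% DMSO. That is enough to kill germ-free Oregon-R adults of this age on sucrose with no compound present, although conventional flies cope with it. Following the sheet could hand me the very vulnerability I'm looking for, whether or not bisphenol A contributes. A vehicle control would flag it, but I'd still have to repeat the whole series.

I'll make the stocks ten times stronger, at 40, 200 and 400 mM, and add 25 µL per 10 mL of feeding solution. That gives the same doses in 0.25% DMSO. The conventional males get these solutions too, so that solvent exposure is equal.

I shouldn't take even that level on trust. Ahead of dosing, each type of fly gets three vials apiece of 0%, 0.25% and 2.5% for four days. I want good survival on sucrose alone and no drop at 0.25%, and I'll go lower for both if either falls short. Then I'll run the series with both controls, comparing dosed males with vehicle-fed males of the same microbial status.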